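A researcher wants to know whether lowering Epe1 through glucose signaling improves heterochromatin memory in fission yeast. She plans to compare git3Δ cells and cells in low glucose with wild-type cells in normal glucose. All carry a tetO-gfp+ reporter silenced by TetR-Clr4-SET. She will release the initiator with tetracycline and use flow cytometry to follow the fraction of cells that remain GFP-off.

**Question 1. What should she measure first, and what should she expect?**

She should measure GFP before adding tetracycline. She runs each test culture beside the wild-type reporter in normal glucose, using the same cytometer settings and size gate. She then overlays the distributions and repeats the comparison with fresh cultures. A reproducible shift toward higher GFP means that she cannot treat the starting states as equal.

She should expect that shift in both cases. Deleting git3 and lowering glucose each reduce Epe1 and increase silencing just outside the native mating-type boundary, yet each weakens silencing of this reporter before release. The cause is unknown.

**Question 2. Suppose the shift appears. Can she divide by the starting off fraction and then compare memory?**

No. Division makes the curves begin at the same height, but the cells still began with different degrees of silencing. Poorly silenced cells can end up GFP-positive even when inheritance is intact, so a low curve need not mean weak memory.

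A slowly falling curve can mislead her too. Silencing decays more slowly in low glucose, which resembles epe1Δ, but those cells also appear to grow more slowly. Because replication dilutes histone marks, fewer divisions can look like better memory.

**Question 3. What should she report, and what should she do next?**

She should present the initial silencing defect as a separate result, supported by the overlaid distributions. She should state that this assay leaves inheritance unresolved for both git3Δ and low glucose.

For git3Δ, she can turn to RNAi-deficient ago1Δ cells, whose pericentric silencing depends on inheritance. In that background, epe1Δ restores silencing of otr::ura4+ and git3Δ partially restores it. This route isn't established for low glucose. She should therefore take git3Δ into the ago1Δ assay, and limit her low-glucose conclusion to the weakened start.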